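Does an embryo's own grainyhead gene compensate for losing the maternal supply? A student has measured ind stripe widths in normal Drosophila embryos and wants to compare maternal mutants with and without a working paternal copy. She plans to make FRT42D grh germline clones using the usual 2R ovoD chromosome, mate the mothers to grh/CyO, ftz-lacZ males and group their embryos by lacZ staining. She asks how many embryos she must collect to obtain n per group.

Start with the mothers. Balanced parents should yield one-sixth non-balancer daughters, but grh over this ovoD chromosome dies, probably because the insertion disrupts grh. Her yield is therefore essentially zero at any scale.

She needs a viable homolog that reveals germline genotype, such as FRT42D ubi-GFP. Heat-shocking hsFLP/+; FRT42D grh/FRT42D ubi-GFP larvae produces germ cells with two, one or no GFP copies. Only the last are homozygous mutant, and only they make dark eggs. She should therefore use GFP-free fathers and hand-pick dark embryos before fixation.

Let a pilot give the dark fraction p and the correctly staged recovery fraction r. Screening N embryos supplies Npr usable ones. Each paternal chromosome reaches half, so N = 2n/(pr).

Finally, the groups must be distinguishable. If a fraction q of balancer carriers stain, the unstained share is 1 − q/2, whereas true zygotic nulls make up 1/2. Without maternal Grh, q may approach zero, inflating the apparent nulls up to twofold. Unless about half stain, her comparison requires another marker validated in this background.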